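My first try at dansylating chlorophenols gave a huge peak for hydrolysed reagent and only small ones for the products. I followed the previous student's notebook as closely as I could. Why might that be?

My best bet is that the pH was wrong, although a huge hydrolysis peak is normal even in a good reaction because the reagent is in large excess. Judge success by how much chlorophenol remains.

Acidic extracts can overwhelm the buffer and leave the phenols unreactive, while too much base destroys both reagent and products. Check the pH after adding sample, aiming for about 9.5 to 10. Try equal volumes of fresh 0.1 M carbonate buffer and 1 mg/mL dansyl chloride in acetone for 5 to 10 minutes at 60 °C, then neutralize or extract into hexane promptly.

Next, suspect reagent that had already hydrolysed, especially if you inherited it. Make the solution that day in dry acetone or acetonitrile, and replace the solid if much won't dissolve.

You may also have lost the lighter chlorophenols during a dry-down, so avoid taking them to dryness. Finally, heavily chlorinated phenols react poorly and give more easily hydrolysed products.

To separate these, run an unevaporated chlorophenol standard with old and fresh reagent, including plain phenol as a control. If only fresh reagent works, you have your answer. If both work, look at sample pH and evaporation. If only phenol responds well, try dry acetonitrile with DMAP, or fall back on acetylation and GC-MS. Pentachlorophenol is easily measured underivatized in negative electrospray.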